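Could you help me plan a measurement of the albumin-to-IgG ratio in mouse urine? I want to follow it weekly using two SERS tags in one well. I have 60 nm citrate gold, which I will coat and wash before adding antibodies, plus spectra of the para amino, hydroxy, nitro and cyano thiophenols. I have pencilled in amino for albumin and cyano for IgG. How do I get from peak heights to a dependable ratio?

Most people would pick well-separated peaks and start calibrating, but your amino tag will probably precipitate first. Thiols displace stabilizing citrate, and electron donors leave too little charge, however polar they are.

Choose by highest Hammett σp, then by spectrum. Replace amino (−0.66) with nitro (0.78, 1336 cm⁻¹) and retain cyano (0.66, 2225 cm⁻¹). This ranking is approximate, so verify that both tags remain red after washing and match identically washed uncoated gold near 539 nm. Then conjugate, calibrate each protein separately and divide the concentrations.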